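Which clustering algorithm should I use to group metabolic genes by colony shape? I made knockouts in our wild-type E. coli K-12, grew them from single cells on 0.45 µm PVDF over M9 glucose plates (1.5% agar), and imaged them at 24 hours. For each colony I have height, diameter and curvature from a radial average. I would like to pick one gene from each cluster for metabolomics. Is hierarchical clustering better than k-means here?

Unless your parent is already nonmotile, either algorithm could end up grouping accidents of cell movement. E. coli can use its flagella on top of PVDF despite the firm agar underneath. Colonies of one genotype then spread unevenly, and curvature calculated from a radial average partly reflects that unevenness. Subtle metabolic effects can get lost.

Knock out fliC in the parent, remake your mutants in it, and make ΔfliC your baseline. Removing flagellin gives repeatable, axially symmetric mounds. Don't also remove the phase-variable adhesin genes flu and fimA, as you don't need to and could change the shapes.

Before rebuilding the whole panel, look at both parents after 24 hours on your own plates. The evidence is visual and comes from a single set of conditions. Check for circular footprints, similar cross-sections at different angles and agreement between independent cultures.

Then collect age-matched surface profiles, include local slopes, and standardize your features. Hierarchical clustering is a reasonable start, but choose genes only from groups that persist across replicates.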